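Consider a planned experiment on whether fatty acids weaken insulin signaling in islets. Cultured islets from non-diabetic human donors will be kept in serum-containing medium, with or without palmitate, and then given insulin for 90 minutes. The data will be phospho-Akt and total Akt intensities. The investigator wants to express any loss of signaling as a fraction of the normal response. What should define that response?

For each site, let A be phospho-Akt divided by total Akt. The response is D = A(stimulated) − A(vehicle), within one donor, and the fraction lost is 1 − D(palmitate) / D(normal). This is meaningless when D(normal) is near zero, so the reference stimulus must demonstrably work.

Adding a ligand doesn't guarantee that. In such islets, IGF-1 alone can leave Thr308 and Ser473 near baseline at 90 minutes, whereas IGF-1 with the sensitizer MSDC-0160 raises both. The cause is unknown, and results vary from lab to lab. The rescue isn't established for insulin, so measure it yourself.

Without palmitate, compare vehicle, insulin, MSDC-0160 and both across several donors, piloting doses against both Akt sites. Confirm that LY294002 pretreatment removes any rise.

If neither insulin treatment raises A, check the ligand and blot in responsive cells before calculating fractions. If insulin alone works reproducibly, let it define D. If only the combination works, use that as the positive control, and report any loss as a loss of the combined response.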